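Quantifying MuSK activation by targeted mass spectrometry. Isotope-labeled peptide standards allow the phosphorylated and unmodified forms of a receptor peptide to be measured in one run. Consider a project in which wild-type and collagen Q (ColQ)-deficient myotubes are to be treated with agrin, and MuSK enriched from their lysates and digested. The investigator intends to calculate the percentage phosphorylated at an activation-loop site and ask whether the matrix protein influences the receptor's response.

However precise the instrument, a peptide carries no record of where its protein sat. The percentage includes internal MuSK that agrin never reached, just as a blot does. In cultured myotubes, lack of ColQ leaves total MuSK normal while reducing the surface pool by around 40%. Agrin-induced phospho/total then appears unaffected, even though phosphorylation calculated per surface receptor is substantially greater.

The design therefore needs companion dishes of each genotype, left unstimulated because activated receptor can be internalized. Biotinylate the intact cells with a membrane-impermeable reagent, lyse them and recover the labeled proteins with streptavidin. Blot for MuSK and the coreceptor LRP4, using transferrin receptor as the surface loading control, and measure total MuSK in the input. Set wild type to 1 throughout. Provided the totals agree, calculate:

Corrected value = relative percentage phosphorylated ÷ relative surface MuSK.

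This serves as an index, because phosphorylation has not been measured in the surface pool itself. Tabulate the percentage, the surface level and the corrected value, and draw the conclusion from the full table.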